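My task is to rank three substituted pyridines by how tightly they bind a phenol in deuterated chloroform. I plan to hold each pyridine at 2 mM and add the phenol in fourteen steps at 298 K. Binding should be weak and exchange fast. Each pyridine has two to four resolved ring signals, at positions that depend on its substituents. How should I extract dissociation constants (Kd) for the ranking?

So there are several routes to each number, and they differ between compounds. Whenever one route is picked, its fitting error describes only that route, and the disagreement with the others drops out of sight. Bacterial expression data have this trouble: a gene's trend with growth rate can point opposite ways in different datasets, perhaps from noise, perhaps from biology. There it helps to fit each dataset and combine them by precision.

My datasets are the protons. In amino acid–nucleotide titrations, the choice of proton can reverse a ranking. For pyridines that's only my suspicion, and I can't guess the direction, but picking the prettiest peak could make me mistake a probe difference for a substituent effect.

Separate fits of every resolved, nonexchanging proton should show whether I have the problem. I'll plot log Kd against the largest shift change, expecting any extremes mostly among small or barely curved responses. If the large, saturating ones agree, I'll fit one shared Kd per pyridine and rank those, with the spread visible. If they conflict, each gets its own apparent value. Finally, I'll redo the ranking with each proton withheld, label any order that flips as probe-dependent, and check the pair we care most about by infrared titration.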